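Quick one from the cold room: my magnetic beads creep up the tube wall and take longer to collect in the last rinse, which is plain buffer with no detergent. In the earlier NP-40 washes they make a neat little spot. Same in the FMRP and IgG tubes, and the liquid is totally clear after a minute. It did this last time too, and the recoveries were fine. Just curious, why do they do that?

It's the missing detergent, and nothing is wrong. NP-40 coats both the beads and the polypropylene, so the beads slide easily along the wall into a tight spot. Without it, they cling to the plastic where they land, and the higher surface tension lets the meniscus drag them into a smear. That is why the FMRP and IgG tubes look alike.

With clear liquid and good recoveries last time, carry on. Just run your next buffer down that wall to collect the smear before it dries. If it annoys you, 0.01 to 0.05% NP-40 in the rinse usually stops it and is fine for RNA extraction.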